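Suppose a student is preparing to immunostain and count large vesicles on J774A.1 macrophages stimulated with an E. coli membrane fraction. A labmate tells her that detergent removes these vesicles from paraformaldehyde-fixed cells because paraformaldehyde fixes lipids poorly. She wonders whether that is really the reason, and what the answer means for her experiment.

**1. Is the labmate's explanation settled?**

No. Poor lipid fixation is one possibility, and a membrane that already separates vesicle from cell is another, but neither has been shown to be the cause. The detachment itself does happen: 0.01% SDS plus 0.004% Triton X-100 removes fixed vesicles and leaves pits in the surface.

**2. How should she stain without knowing the cause?**

She should permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton. At this strength, vesicles stain and many remain in place. She should follow with one careful PBS wash and leave detergent out of the block, antibodies and later washes. Throughout, she should avoid shaking the dish or pipetting onto the cells.

**3. Will her counts then include every vesicle?**

They will not, since numerous vesicles are lost even under these conditions. Washing may account for much of that loss, and cutting the detergent further would not prevent that part. She should treat all groups identically and state each stained count as a minimum.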